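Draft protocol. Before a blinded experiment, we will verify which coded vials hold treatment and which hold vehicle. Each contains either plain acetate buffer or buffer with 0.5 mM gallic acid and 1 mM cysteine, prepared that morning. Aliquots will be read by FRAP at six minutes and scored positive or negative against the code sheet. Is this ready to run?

Comments. Decay in storage might ordinarily cause false negatives, but the vials are fresh.

Two reactants do share one detection reaction, an arrangement in which their responses may not add. In FRAP, this much thiol roughly doubles the phenol's signal, so a concentration calculated from it would be too high.

You are only scoring presence, though. Extra colour makes a positive more positive, and cannot arise in vehicle, which contains neither compound. No vial can change category, so proceed as drafted.

1. Run known vehicle and known treatment alongside the coded vials.
2. Use a fresh tip for each aliquot, and read at six minutes.
3. Score each vial by the control it resembles, and check against the sheet.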